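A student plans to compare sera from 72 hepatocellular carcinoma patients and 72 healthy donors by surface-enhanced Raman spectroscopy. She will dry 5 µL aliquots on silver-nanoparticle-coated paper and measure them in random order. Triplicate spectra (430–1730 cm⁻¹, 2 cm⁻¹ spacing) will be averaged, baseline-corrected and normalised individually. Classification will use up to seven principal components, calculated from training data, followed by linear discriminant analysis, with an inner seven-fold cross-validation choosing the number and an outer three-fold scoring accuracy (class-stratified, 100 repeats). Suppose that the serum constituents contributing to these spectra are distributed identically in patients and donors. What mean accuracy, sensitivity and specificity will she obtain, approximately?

If the contributing constituents are identically distributed and measurement order is random, the spectra carry no information about diagnosis. The question is whether the analysis could nevertheless create apparent discrimination.

With 651 spectral variables and only 96 subjects in each outer training set, the classifier will fit some chance patterns, and the best inner-loop score will be optimistic. To inflate the reported accuracy, however, information about the held-out subjects must enter the fitting or tuning. Here the components, their number and the discriminant all come from training data. Baseline correction and normalisation act on individual spectra, and averaging the triplicates prevents one person from appearing on both sides of a split. The chance patterns therefore give no expected advantage on the 48 test subjects. Stratification also keeps the classes balanced, so neither is systematically favoured.

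She should obtain approximately 50% mean accuracy, 50% sensitivity and 50% specificity. Her particular cohort may land a few percentage points to either side, because the 100 repeats reduce variation from splitting but reuse the same 144 people.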